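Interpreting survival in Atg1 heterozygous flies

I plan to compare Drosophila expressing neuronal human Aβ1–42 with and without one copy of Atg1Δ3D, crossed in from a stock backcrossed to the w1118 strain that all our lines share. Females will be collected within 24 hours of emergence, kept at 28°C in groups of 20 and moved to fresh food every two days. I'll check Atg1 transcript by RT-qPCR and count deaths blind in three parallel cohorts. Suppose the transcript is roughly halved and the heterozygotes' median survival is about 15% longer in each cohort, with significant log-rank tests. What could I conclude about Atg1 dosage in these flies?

The first thing I'd trace is what enters the cross with the allele. A longer-lived background could produce 15%, and would recur in every cohort, but backcrossing to your shared w1118 strain largely removes that explanation. Closely linked variants remain possible, though much less likely than Atg1 itself. Just make sure the controls are balancer-free and carry the same driver and Aβ transgene.

From gene to readout, halved transcript fits the loss of one copy. It need not become half as much kinase or autophagic flux, and the reduction affects the whole fly throughout life. Aβ could in turn be produced, cleared or deposited differently, but those would be routes by which dosage acts. At the final count, escapees and transfer accidents should be censored. Such losses would have to be substantial and repeatedly biased by genotype to create this difference, which is unlikely with matched handling and frequent fresh food.

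You could therefore conclude that losing one Atg1 copy extends median survival by about 15% in these Aβ1–42-expressing females at 28°C. Whether that reflects specific protection against Aβ or a general longevity benefit is a separate question. To make the more specific claim, compare Atg1 heterozygotes and wild types carrying the driver without Aβ, and test whether the benefit is greater when Aβ is present.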